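In established FaDu tumors, a human carcinoma grown in nude mice, inhibiting the fat-oxidizing enzyme ACOX1 with 10,12-tricosadiynoic acid on a fish-oil diet reduces the non-necrotic cancer cells seen in sections without detectably changing caliper-measured size. Calipers alone would therefore score the drug as inactive.

Tumors on this diet release abundant fluid, are less cellular and tear more easily when sectioned. Fluid and dead tissue may preserve bulk as cancer cells die. Alternatively, calipers may simply be too noisy, while tearing and scoring bias exaggerate the difference in sections.

In this setting, measure cancer cells alongside size. This detects a difference that calipers miss, although how accurately it reflects total cancer burden isn't established.

1. Fix tumors in 4% paraformaldehyde, embed them in paraffin and cut 5 µm sections, recording tears in each group.
2. Dewax, block endogenous peroxidase and heat in 10 mM citrate, pH 6.0, to expose antigens.
3. Stain cancer cells for pan-keratin (Dako M3515, 1:50), using a peroxidase-linked secondary antibody and fluorescent tyramide. Stain nuclei with Hoechst 33342 (1:1000).
4. Scan whole sections at 20× and quantify non-necrotic, keratin-positive cells in QuPath, blind to treatment.
5. Compare drug with vehicle within each diet after the same treatment duration.

The mismatch does not appear on a butter-based control diet, where neither method detects a response. Calipers do detect impaired growth, even on fish oil, in SiHa carcinoma tumors with ACOX1 knocked down before implantation. Whether the mismatch extends to other established tumors or cell-killing drugs isn't established. Save tissue and check whenever you treat tumors on an omega-3-rich diet, or find them wet, cystic or very necrotic.

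For the cheapest check, take drug and vehicle tumors from the same diet at the planned harvest. Weigh, cut open, drain and reweigh them before fixing. Stain one whole section per tumor with hematoxylin and eosin. Score it blind for cancer cell density and viable fraction. Viable fraction is viable cancer area divided by total tissue area, including necrosis but excluding tears.

If a difference between groups tracks tearing, recut before claiming efficacy. If it holds in intact sections, confirm it with pan-keratin at several depths. Should you then need a whole-tumor estimate, the first thing to try is viable fraction multiplied by drained weight.

Calipers remain right for humane size limits, where physical bulk is what matters. For efficacy, keep size as the endpoint when fluid content, cell density and viable fraction are similar between groups. Otherwise, report viable cancer content beside size.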